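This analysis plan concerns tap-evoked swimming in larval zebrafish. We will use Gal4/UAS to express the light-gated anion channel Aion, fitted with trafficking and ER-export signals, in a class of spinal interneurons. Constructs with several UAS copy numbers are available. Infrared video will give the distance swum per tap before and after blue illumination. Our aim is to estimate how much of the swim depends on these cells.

We will first test whether unlit, opsin-expressing fish swim like their driver-only and effector-only siblings. A before-and-after test alone could be significant while an already weakened swim conceals part of the cells' contribution.

In flies, this form of Aion can disturb baseline behavior at 20xUAS, while 5xUAS suffices for silencing. Those numbers may not transfer to fish, so 5xUAS is only our provisional start.

Any baseline deficit will prompt shielding from stray light, a 595 nm closing pulse and retesting, followed by weaker expression if needed. We will retain the lowest level giving normal swimming, adequate inhibition and recovery.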